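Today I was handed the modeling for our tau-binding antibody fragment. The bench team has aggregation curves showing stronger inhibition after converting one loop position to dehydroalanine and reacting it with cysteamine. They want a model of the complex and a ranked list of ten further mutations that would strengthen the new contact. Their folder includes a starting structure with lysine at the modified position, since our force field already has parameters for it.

These curves come from protein whose alpha carbon was flattened, then restored in both configurations. The loop may have shifted too. My L-lysine model could therefore describe a molecule with no gain at all. Neither explanation is proven, and I cannot tell how common such mismatches are.

I will request side-by-side titrations of parent, adduct, expressed lysine mutant and that mutant after identical reactions, which checks for treatment effects. Only matching potency and kinetics would justify ranking mutations on the lysine structure. Until then, I will consider both adduct epimers and suggest related thiols.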